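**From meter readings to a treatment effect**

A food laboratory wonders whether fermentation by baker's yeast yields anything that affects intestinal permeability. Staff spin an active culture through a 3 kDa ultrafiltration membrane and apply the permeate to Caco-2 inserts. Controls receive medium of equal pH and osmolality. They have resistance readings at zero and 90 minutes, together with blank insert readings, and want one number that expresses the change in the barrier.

First establish what lies between the electrodes. Resistances in series add, so measured R = blank R + monolayer R. Live yeast may contribute another term, a proposed reason why they inflate readings for about six hours and make tracer flux necessary. Yeast cannot cross a 3 kDa membrane, so the ordinary equation holds here.

Subtraction therefore isolates the monolayer, and area cancels in the ratio Q = (R(90) − blank) / (R(0) − blank). Report treated Q divided by control Q. A value reliably above one supports tightening relative to controls.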